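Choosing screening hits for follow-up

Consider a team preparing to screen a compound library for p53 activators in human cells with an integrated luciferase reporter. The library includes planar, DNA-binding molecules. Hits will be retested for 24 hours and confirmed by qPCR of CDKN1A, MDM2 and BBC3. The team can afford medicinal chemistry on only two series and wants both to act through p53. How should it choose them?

The customary approach advances hits that raise both the reporter and endogenous targets, but a compound can pass both tests without acting through p53. Nucleosome-destabilizing intercalators such as doxorubicin, aclarubicin and CBL0137 activate integrated reporters in cells lacking functional p53. CBL0137 also induces endogenous targets largely without p53, although some retain partial dependence. Accumulation of p53 protein does not resolve the matter. Other histone-evicting compounds in a library might behave similarly. Because results are not uniform across laboratories, the check belongs in the team's own screening line.

1. Prepare a matched p53-deficient population, either by pooling verified knockout clones or by expressing dominant-negative p53. This is the essential step, for which additional target genes are no substitute.

2. Treat both populations for 24 hours with vehicle and a close dose series of each hit. Wide spacing can miss a response: in wild-type HT1080 cells, CBL0137 has a narrow reporter peak at about 0.5–1.5 μM.

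3. Include etoposide or a bleomycin-family drug as a p53-dependent control. Zeocin at 500 μg/ml is a workable start. Add 1 μM CBL0137 as a histone-evicting control.

4. Measure luciferase, assay background and all three transcripts in both populations. Confirm that the p53-dependent control raises the readouts only in wild-type cells.

5. Calculate absolute increase (treated minus vehicle) and fold induction (treated divided by vehicle) for each genotype. Knockout can reduce basal reporter activity over 500-fold, so equal ratios need not represent equal output.

6. Classify each readout. A response abolished by removing p53 is p53-dependent. One that remains clearly above vehicle and background has a p53-independent component and cannot alone demonstrate p53 activity.

Hits awaiting this comparison should be recorded simply as raising the reporter and transcripts. The two chemistry slots should go to the best series whose responses are lost when p53 is removed.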